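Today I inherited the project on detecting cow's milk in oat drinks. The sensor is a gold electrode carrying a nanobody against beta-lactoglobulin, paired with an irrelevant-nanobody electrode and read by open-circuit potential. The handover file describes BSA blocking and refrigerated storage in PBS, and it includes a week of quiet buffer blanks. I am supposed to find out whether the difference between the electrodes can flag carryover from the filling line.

Those blanks don't tell me what oat proteins will do. Even a blocked control can shift after touching proteins that rinse off, and my subtraction could turn that into apparent milk or conceal real carryover.

I'll therefore change the storage step so that both electrodes spend the night at 4 °C in 10 nM lysozyme in 1× PBS. After a PBS rinse and 15 minutes in room-temperature blank buffer, I'll rinse and take baselines in 0.001× PBS. Samples get 15 minutes at physiological ionic strength and the same rinse and reading.

The support for this is slim, so I need treated and untreated controls challenged with milk-free drink and my full spike range. Looking at unsubtracted traces, I want treated controls within blank scatter and a sensing electrode that follows the spikes while ignoring unrelated proteins.

Beta-lactoglobulin is acidic and could associate with lysozyme. If the response suffers, I'll screen other dilute protein blockers. Any future egg assay will need a different blocker anyway.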